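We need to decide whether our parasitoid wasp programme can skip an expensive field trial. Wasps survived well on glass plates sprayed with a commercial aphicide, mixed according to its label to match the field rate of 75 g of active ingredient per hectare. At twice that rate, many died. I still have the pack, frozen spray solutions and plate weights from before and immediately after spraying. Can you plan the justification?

First establish that you reached 75 g/ha. A pack can be around a quarter understrength, which would make your narrow safety margin misleading even with perfect spraying. That figure is tentative, so measure your own.

Have the pack assayed in triplicate by validated chromatography, and analyse the solutions, confirming that they are stable when frozen. Convert plate weight gains into L/ha, then multiply by measured g/L to get delivered g/ha. Build your justification on that number. If it falls short of 75, repeat the test using the measured content before cancelling any fieldwork.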